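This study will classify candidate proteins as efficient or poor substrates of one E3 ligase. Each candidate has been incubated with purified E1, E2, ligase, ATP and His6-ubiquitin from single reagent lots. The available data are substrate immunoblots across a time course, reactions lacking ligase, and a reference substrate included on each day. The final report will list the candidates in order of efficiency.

No candidate will be classified as poor from these blots. Tagging ubiquitin with His6 can suppress modification selectively, even while the reference substrate behaves normally. Because the frequency of this effect is unknown, each weak candidate and the reference will be retested with tagged and untagged ubiquitin at equal concentrations under otherwise identical conditions. Recovery of the candidate alone will indicate bias. Existing ligase-dependent positives will stand. The final order will use only untagged reactions, ranked by the initial ligase-dependent slope of 1 − U(t)/U(0), where U is the unsaturated, unmodified substrate band.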